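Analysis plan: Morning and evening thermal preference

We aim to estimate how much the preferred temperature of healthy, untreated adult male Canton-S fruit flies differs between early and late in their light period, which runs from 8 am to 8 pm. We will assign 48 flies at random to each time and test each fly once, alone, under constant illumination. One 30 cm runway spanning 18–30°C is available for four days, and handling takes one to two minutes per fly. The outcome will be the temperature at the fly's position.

Each reading will be taken three minutes after release. In singly tested Canton-S adults on a 30 cm gradient, this gives much the same mean as waiting 10–20 minutes, and it detects their shift toward warmer temperatures later in the day.

We will not adopt the 20–30 minutes customary in group assays. Twelve such trials would occupy roughly four to six hours, so the early and late sessions would spread toward midday and blur the contrast we want.

Sessions will be fixed at 9–10 am and 6–7 pm, with 12 flies in each on all four days. The gradient will equilibrate for 10 minutes beforehand and be rechecked between flies.

A steady mean does not rule out small movements after the third minute, so our conclusions will concern average preference and not settling behavior. We will fit temperature against session, with day as a blocking factor, and report the evening-minus-morning difference with its 95% confidence interval.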